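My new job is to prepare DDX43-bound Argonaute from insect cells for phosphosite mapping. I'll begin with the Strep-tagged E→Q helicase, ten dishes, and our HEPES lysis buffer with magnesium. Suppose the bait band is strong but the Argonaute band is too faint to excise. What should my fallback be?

I'd be counting on a blocked enzyme to accumulate its partner. Yet a mutation that prevents catalysis can also loosen protein contacts, whatever it does in a related enzyme. This motif II change earns its reputation from Vasa. DDX43 carrying it still holds RNA given ATP, but retrieves less Argonaute than wild type. I might blame scarce complex and waste dishes when the construct is costing me yield.

My fallback should really be my first attempt: full-length wild type, lysed with 1 mM EDTA instead of magnesium and no added ATP. Without the metal, hydrolysis should stop, which may keep Argonaute attached through three EDTA washes. Nucleotide helps some helicase partners and evicts others, so I'll also try 5 mM magnesium acetate, alone and with AMP-PNP. I'll scale up whichever gives the best Argonaute-to-bait ratio above the negative control.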